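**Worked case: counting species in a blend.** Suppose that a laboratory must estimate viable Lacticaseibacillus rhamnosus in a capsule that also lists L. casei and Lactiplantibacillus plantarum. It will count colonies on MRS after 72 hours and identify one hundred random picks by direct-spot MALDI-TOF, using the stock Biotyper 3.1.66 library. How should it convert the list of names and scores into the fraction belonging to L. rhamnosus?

**Analysis.** The calculation relies on a classifier returning members of a class under their own name, even when similar classes are on offer. A large set of reference examples does not ensure this. Samples may still sit nearer a neighbour's example, probably owing to unrepresented strains and variable measurement quality.

In this capsule, each L. rhamnosus colony given another name leaves the numerator but stays in the denominator. The estimate falls, and a sound product may appear understrength. An analyst who credits L. zeae calls to their closest relative, the listed L. casei, inflates that count as well.

**Solution.** Under these conditions, an L. zeae match scoring 1.700–1.999 most likely represents L. rhamnosus. This direction is an empirical finding, and its frequency is too uncertain to serve as a correction factor.

Accept the L. rhamnosus calls, which are reliable. Retain the colonies called L. zeae, together with those called L. casei, which can also be L. rhamnosus. Test them first with L. rhamnosus primers known to exclude both species, using L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negatives. Confirm positives independently. Add the confirmed isolates to the original L. rhamnosus calls, divide by one hundred, and multiply by the total viable count.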